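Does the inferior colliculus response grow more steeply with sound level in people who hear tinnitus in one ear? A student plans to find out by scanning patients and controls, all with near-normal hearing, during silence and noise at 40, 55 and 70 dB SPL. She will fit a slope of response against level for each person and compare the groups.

Each point on these curves is made by outlining the colliculus, selecting voxels inside it and averaging their signal change.

**Why might one analysis mislead her?**

Patients can respond significantly more than controls with personal outlines and voxels chosen per condition, yet not with a shared template and fixed voxels. Her slopes are built from such responses, so they need checking too.

**What should she vary first, and how?**

She should start with the outline, which likely counts for more. She extracts responses using a template and using tracings made blind to group, keeping the model the same and always taking the top 10% of voxels from the all-sounds-versus-silence F-test. Afterwards she keeps the outline constant and compares that fixed set with the top 10% chosen at each level.

**What would justify reporting steeper growth?**

The group differences in slope must agree in size, with confidence intervals tight enough to judge. Matching significance verdicts cannot show that. She should claim steeper growth if it survives both changes, and otherwise present the estimates side by side as provisional.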